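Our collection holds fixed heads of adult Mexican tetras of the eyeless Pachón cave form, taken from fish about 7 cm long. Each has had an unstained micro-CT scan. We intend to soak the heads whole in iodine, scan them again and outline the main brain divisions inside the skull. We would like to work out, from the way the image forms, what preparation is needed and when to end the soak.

Start with attenuation. At a single energy, transmitted intensity is I = I₀ exp(−μx), where μ is the attenuation coefficient and x is thickness. Reconstruction therefore treats −ln(I/I₀) as proportional to thickness.

An X-ray tube, however, emits many energies. Dense objects preferentially remove the softer photons, breaking that proportionality and producing streaks and dark bands. Iodine-soaked fish lenses can do this, although the resulting bias has not been quantified. In a sighted fish, one therefore extracts both before staining, through small cuts at the corneal margin, and retains the eye cups.

These adults are eyeless. Their lenses degenerated early in development, so that source of error is absent, and soaking the heads whole is correct.

What remains is diffusion. Iodine travels inward from the skin, mouth, nostrils and severed neck, reaching a small brain within days through an unopened skull. Tissue depletes the bath, so it needs replenishing. The procedure follows.

1. Stir each head at room temperature in 50 mL of water containing 1% iodine and 2% potassium iodide (w/v). Change it daily, taking four days as a first estimate.
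2. Since uptake must be comparable across days, image a trial head, air and water at each change with identical settings. Rescale grey values g as HU = 1000 × (g − g_water)/(g_water − g_air).
3. Align the images with the unstained scan and look for streaks.
4. Since diffusion distances differ, run separate profiles through the olfactory bulbs, telencephalon, cerebellum and medulla, missing the ventricles. A sagging centre suggests incomplete penetration, though myelin also affects the shape.
5. Partly stained tissue mixes bright and dim voxels, so its interquartile range climbs and then eases. Finish when the slowest region has passed that maximum and shows steep edges and strong contrast against the cavity.
6. Since staining contracts tissue, give each region's shrinkage as 100 × (initial width − final width)/initial width.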